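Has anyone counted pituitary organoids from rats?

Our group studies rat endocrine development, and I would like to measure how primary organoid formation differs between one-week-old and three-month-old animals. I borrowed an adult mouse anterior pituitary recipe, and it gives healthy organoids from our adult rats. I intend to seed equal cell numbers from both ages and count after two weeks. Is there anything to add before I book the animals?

**Best answer:** Add a second medium for both ages. In mice, the heavily supplemented adult recipe restrains neonatal cells enough to make a large age difference nearly vanish. Healthy adult cultures cannot tell you whether it suits your pups.

Keep your serum-free base, RSPO1, EGF, SB202190 and cholera toxin at their current concentrations. Drop FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. Plate each suspension in both this and the original recipe at 10,000 cells per dome, using three or more independent isolations per age. Compare ages within each medium and test the interaction, accounting for the pairing.

If the leaner recipe boosts pups without costing adult yield, use it for your main result. Stain to confirm that the organoids are SOX2-positive and hormone-negative.

The mouse evidence is narrow, and rats may have different needs. If you see another pattern, remove the factors individually and look for rises and falls against the full recipe. Combine those whose loss hurts, then retest that mixture at both ages, since overlapping factors can each appear dispensable.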